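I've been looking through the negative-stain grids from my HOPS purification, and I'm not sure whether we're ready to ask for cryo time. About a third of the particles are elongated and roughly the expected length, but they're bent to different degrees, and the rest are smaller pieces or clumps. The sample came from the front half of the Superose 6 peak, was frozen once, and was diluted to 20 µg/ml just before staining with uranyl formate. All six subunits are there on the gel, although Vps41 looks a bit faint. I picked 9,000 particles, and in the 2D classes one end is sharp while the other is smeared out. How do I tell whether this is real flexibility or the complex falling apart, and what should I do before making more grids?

It's probably both, so I'd hold off on cryo time. Full-length particles with varying bends and one blurred end fit the known flexibility of HOPS. The fragments and clumps suggest damage from thawing, dilution or staining, and faint Vps41 could mean that some complexes lack one tip.

To distinguish these, re-extract the elongated particles in a box of about 60 nm, align on the sharp end, then classify the other end without alignment. A flexible end reappears in several positions, whereas subunit loss gives consistently shorter particles. Check the raw images too, since 3,000 particles will support only a few classes. If you have mass photometry, compare fresh and thawed samples, looking for intact complex near 650 kDa.

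For the next prep, run individual Superose 6 fractions on a gel and take the one with the best Vps41 ratio, avoiding the edge nearest the void. If Vps41 is low throughout, blot for degradation and consider moving the affinity tag onto it. Stain the same day without freezing, keeping the purification salt concentration when diluting.

Alongside, crosslink an aliquot before dilution with 0.05% glutaraldehyde for 10 minutes on ice in HEPES buffer, then quench with Tris. If fragments decrease, the complex is breaking during dilution or staining. GraFix is the fallback. Once roughly 70% of particles are full length, ask for screening time, even if they still bend.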